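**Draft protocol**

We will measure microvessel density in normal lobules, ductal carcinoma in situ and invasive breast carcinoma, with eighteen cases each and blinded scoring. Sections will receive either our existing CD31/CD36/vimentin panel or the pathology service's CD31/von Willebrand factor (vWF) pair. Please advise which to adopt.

**Comments**

The target may change character across the groups being compared. Detection tuned to one version then confuses altered identity with altered abundance. Bacterial genomics meets this when a virulence database reports a gene absent from true carriers, probably because it holds too dissimilar a version.

Here the conventional pair is the narrow reference. It could depress the normal baseline and exaggerate vascular growth during progression.

Adopt the first panel. Most normal lobular capillaries can express CD36 with neither CD31 nor vWF detectable, while invasive tumors' vessels mainly express CD31 without CD36. Vessels around in situ lesions span both patterns. Agreement among laboratories is incomplete, so verify this in your material.

1. Set thresholds using controls without primary antibody.
2. Exclude adipocytes by morphology, and use vimentin to help exclude CD31-positive plasma cells.
3. Confirm in a pilot that CD36-only profiles have red cells and laminin sheaths.
4. Count vessels with either marker once, reporting the CD36-only fraction for each group.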